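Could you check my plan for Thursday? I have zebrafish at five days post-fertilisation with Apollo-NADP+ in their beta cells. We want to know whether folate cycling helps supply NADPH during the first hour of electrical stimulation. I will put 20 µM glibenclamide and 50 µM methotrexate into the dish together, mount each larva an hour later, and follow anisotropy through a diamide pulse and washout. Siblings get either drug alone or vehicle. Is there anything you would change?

A hasty report would stretch this result to cover sustained stress, but the dosing suits the question you asked. Adding both drugs together causes trouble when incubation lasts many hours. Methotrexate may then inhibit NAD kinase and prevent the extra NADP+ from forming, which hides the folate contribution. Your larvae receive it for one hour, which is already a brief exposure, so go ahead and add them together.

Use 10 to 15 fish per group, with staggered starts so that each gets the same hour. Record five minutes of baseline, five in 10 mM diamide and ten of washout, having checked that oxidation levels off and controls recover within about five minutes. Fit the phases separately with a free endpoint. Report the time to half of each fish's own recovery, along with anisotropy at 20 minutes minus anisotropy at 5 minutes. Confirm that baselines and diamide drops are comparable.

If methotrexate changes neither readout, report no detectable contribution at one hour. Dependence on folate could still develop later.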